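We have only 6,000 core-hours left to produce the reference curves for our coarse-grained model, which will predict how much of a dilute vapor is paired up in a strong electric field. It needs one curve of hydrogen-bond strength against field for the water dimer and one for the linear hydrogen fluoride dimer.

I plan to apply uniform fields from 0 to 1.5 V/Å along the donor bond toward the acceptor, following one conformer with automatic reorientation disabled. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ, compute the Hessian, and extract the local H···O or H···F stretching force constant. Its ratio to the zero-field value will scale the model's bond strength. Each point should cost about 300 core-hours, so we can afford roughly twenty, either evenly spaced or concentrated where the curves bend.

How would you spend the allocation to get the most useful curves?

The amount of paired vapor depends on the free energy of a dimer relative to two free monomers in the same field. A local force constant gives the curvature at the bottom of the well, and it contains nothing about what the molecules gain by separating and turning to face the field.

That omission could be large. Two aligned water monomers offer about 3.7 debye, against roughly 2.6 for the zero-field dimer, and one debye at 1 V/Å is worth about 20 kJ/mol, comparable to the whole hydrogen bond. Polarization, relaxation and thermal rotation will change that balance, but the bond could stiffen while pairing becomes less favorable. I am confident the ratio is unsafe as a scale factor, though less sure where the trends would diverge.

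The electronic method worries me much less. CCSD with this basis should describe the dipoles and polarizabilities well, and although diffuse functions can let electrons escape in a field, the far side of the barrier lies roughly 8 Å away or more, beyond their effective reach. Using a local constant also avoids confusion from mode mixing, but it still describes only stiffness.

The geometry does need care. The hydrogen fluoride dimer is bent at zero field, so a strictly linear structure is a saddle point that can still return a plausible stretching constant. Start both dimers without symmetry constraints, and accept points only when the Hessian shows a minimum.

I would spend about 4,200 core-hours on seven fields per dimer, initially 0, 0.3, 0.7, 1.1 and 1.5 V/Å, with two more placed where each binding curve bends. Give about 600 to monomer optimizations and Hessians at those fields, letting the monomers align freely, and to counterpoise corrections. Keep the remaining 1,200 for difficult optimizations.

Then build the reference curves from the association free energy at your model's temperature, using the Hessians for vibrations and treating overall rotation as that of a dipole hindered by the field. If the model already handles dipole alignment and entropy, fit its bond strength to reproduce those free energies, so that neither is counted twice.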